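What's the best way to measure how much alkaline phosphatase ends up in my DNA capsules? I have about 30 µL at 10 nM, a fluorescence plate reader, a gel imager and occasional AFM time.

I'd measure activity with the fluorogenic substrate 4-methylumbelliferyl phosphate (MUP). You have only 300 fmol of capsules, but this needs just a few microlitres.

1. Remove free enzyme, for example by PEG precipitation, if you haven't already. Process an enzyme plus non-binding capsule control identically to measure carryover.
2. Measure the recovered capsule concentration against known origami on a stained agarose gel, using about 2 µL.
3. Dilute 2 µL a hundredfold and assay 10 µL in triplicate 100 µL reactions in a black plate, giving about 10 pM capsules.
4. Use 100 µM MUP in Tris at pH 8 to 9 with 10 mM magnesium chloride and 0.1 mg/mL BSA. Avoid phosphate and EDTA, which inhibit the enzyme.
5. Read for 30 minutes at 360 nm excitation and 450 nm emission, alongside blanks and 1 to 100 pM standards of the same enzyme conjugate.
6. Convert initial slopes to enzyme concentration, subtract carryover and divide by capsule concentration.

This gives active enzyme equivalents per capsule. Encapsulation can alter the rate, so also assay a DNase I-digested portion, treating the standards identically.

If you can label the enzyme for the next batch, in-gel fluorescence against standards counts inactive protein too. Save AFM for checking capsule integrity, since it can easily miss enclosed enzyme.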